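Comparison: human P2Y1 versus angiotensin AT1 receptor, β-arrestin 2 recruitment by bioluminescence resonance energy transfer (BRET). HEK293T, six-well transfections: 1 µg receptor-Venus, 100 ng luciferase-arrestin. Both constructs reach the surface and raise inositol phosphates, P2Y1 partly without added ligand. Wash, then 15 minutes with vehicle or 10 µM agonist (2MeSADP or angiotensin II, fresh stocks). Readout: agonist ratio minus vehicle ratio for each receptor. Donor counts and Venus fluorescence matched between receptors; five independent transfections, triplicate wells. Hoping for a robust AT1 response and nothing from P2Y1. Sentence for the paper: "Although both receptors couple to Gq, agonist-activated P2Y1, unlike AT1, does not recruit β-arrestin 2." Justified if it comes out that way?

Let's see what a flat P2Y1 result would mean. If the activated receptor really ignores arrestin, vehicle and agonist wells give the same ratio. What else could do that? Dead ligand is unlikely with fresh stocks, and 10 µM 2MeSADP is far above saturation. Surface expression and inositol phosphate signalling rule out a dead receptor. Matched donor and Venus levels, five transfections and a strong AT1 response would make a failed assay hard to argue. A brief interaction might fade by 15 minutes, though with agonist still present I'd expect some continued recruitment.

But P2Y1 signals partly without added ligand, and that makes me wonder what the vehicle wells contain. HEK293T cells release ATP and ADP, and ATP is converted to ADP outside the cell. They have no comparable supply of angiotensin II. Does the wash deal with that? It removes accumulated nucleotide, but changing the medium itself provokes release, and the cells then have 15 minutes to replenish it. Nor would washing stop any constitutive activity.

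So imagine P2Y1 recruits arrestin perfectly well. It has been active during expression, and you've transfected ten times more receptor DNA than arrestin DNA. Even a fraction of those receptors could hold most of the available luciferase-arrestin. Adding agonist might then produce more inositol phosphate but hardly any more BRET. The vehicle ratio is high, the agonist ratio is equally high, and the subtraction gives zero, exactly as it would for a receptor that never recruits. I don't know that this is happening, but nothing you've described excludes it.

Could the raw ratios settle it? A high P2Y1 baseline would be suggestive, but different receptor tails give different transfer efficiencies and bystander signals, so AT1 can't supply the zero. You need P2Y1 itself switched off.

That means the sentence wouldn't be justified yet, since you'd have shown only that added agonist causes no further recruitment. The remedy has to work whether the basal activity comes from released nucleotide or from the receptor itself. Scavenging nucleotides addresses only the first. Using less receptor should help in either case, because fewer active receptors would leave more of the tagged arrestin free to respond.

Which source dominates, and how much it hides, can't be inferred from your setup. Limited experimental evidence on P2Y1 supplies that part, though mainly for tagged receptor in this cell line. Basal recruitment tends to persist in apyrase, high expression can erase the agonist increment entirely, and the response returns when expression is lowered. MRS2500 acts as an inverse agonist and brings the baseline down.

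So I'd hold arrestin at 100 ng and try 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor plasmid, balancing with empty vector. At each level, read vehicle, 10 µM 2MeSADP and 10 µM MRS2500 after 15 minutes, keeping the unsubtracted ratios and confirming that donor counts stay steady. A fall with MRS2500 at high expression would reveal arrestin that was already bound, and a rise with agonist at low expression would directly refute your sentence. I expect both, so leave the claim out and compare P2Y1 with AT1 at an expression level that leaves room for a response.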